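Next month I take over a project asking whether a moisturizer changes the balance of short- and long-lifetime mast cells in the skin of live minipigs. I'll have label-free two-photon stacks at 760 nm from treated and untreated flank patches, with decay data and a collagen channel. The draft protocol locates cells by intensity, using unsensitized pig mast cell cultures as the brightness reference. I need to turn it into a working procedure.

The brightness reference is what I most need to change. In human dermis, short-lifetime presumed mast cells give about two and a half times the signal of long-lifetime ones, while unsensitized cultures favor the long-lifetime cells. The cause is unknown, and I can't assume pigs follow suit. But cultures could mislead me about which group is hard to see, so I'll calibrate in living flank, on both patches.

First come the settings. Human dermis can be imaged with 40–50 mW, 6.8-second frames, a 410–680 nm band and 7×7 binning. I must confirm what is safe at my depth in pigs. Any cultures or sections get 3–5 mW, since sections can burn at dermal power.

Next I'll look for granular cells of about 10 µm beside capillary loops, treating the human depth of 80–120 µm as a starting guess. Dark pockets in the collagen channel deserve a look even when little glows inside.

I'll fit each decay with two exponentials and take the amplitude-weighted mean. Below 800 ps and above 1,000 ps will be my provisional groups until I've seen the pig distribution.

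Then comes the deciding comparison, binned photons per group at equal depth and power. My list will contain only cells that passed detection, so their passing is no reassurance. I want to see clear space between the weakest cells and both threshold and background.

Without that space, I'll try more binning, a lower threshold or longer frames, keeping power fixed and safe and assessing longer frames for safety separately. I don't know that this will retrieve mast cells. Elastin, near 1,600 ps, dendritic cells or dim macrophages could pad the long-lifetime group, so I'll review every addition's size, shape, granularity and lifetime. Even then, these are presumed mast cells, and a lifetime shift won't prove activation.

If the margin is generous in both patches, I'll keep the pilot settings. Otherwise I'll set up for the weaker group and present any fractions that move as setting-dependent.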